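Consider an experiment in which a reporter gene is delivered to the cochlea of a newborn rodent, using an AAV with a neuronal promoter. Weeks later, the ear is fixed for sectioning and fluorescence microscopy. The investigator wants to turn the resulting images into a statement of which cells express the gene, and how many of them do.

Expression depends on how many vector genomes enter a cell and how active the promoter is there. A high local dose could therefore compensate for weak activity. That explanation is unproven, but AAV-PHP.S with hSyn can label most inner hair cells in neonatally injected gerbils. Hair cells must consequently be counted, and other vectors need their own check.

Geometry determines how. Inner hair cells form one row spiralling around the modiolus. A section containing a length L of that row, with cell spacing d, samples about L/d cells. A mid-modiolar cut crosses the row, so L is merely the section thickness. With spacing near 10 µm, a thin section gives one or two cells per crossing, and a negative result means little.

Cutting perpendicular to the modiolus lays an arc of the row within the section. A thickness near 220 µm also includes the neurons innervating it. Stain such sections for the reporter, calretinin and parvalbumin, clear them, and count both populations confocally.

Finally, positive density divided by total density describes only survivors. Divide positive density by untreated control density to obtain yield.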